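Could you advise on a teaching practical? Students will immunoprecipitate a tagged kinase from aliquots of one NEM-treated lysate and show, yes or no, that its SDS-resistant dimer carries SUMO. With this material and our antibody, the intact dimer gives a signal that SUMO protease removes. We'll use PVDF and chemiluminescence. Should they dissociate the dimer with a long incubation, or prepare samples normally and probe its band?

An assembly that holds together in SDS always makes me ask whether the antibody can get in, since a buried site looks just like a missing one. Some kinase dimers conceal SUMO on a blot while staining well with other antibodies. They reveal it only after prolonged incubation in 2× SDS loading buffer has released the monomers.

To spoil a yes-or-no test, however, concealment has to push the signal below detection. Your intact dimer is already detectable with this antibody, and the protease sensitivity shows that the signal is SUMO. Exposing more sites would only strengthen the same yes.

Have the students prepare their samples normally and probe the dimer band for SUMO and the tag. They need no extended incubation.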